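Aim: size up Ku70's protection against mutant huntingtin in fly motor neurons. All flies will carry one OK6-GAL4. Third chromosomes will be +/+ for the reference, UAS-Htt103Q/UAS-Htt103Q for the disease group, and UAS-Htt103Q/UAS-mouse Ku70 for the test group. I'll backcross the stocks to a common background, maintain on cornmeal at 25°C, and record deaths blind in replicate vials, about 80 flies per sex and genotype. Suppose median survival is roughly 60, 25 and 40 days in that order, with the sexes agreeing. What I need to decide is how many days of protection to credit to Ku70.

The tempting subtraction is 40 minus 25, giving 15 days out of the 35 lost to disease. That holds only if the disease and test flies make the same amount of mutant huntingtin.

Could UAS-Ku70 lower huntingtin expression by competing for GAL4? Both groups carry one driver and two UAS transgenes, so the demand on GAL4 is roughly matched, and competition is unlikely to explain the gap. Counting the transgenes exposes a larger difference, though. The disease flies have two copies of Htt103Q, while the test flies have only one, because the Ku70 chromosome replaces the other. The test flies should therefore make roughly half as much mutant huntingtin, whatever Ku70 does.

Polyglutamine aggregation and toxicity depend strongly on dose, so halving it could easily move median survival from 25 to 40 days. The disease group is also homozygous for the insertion site and any linked recessive variants, which could shorten its life further. Both effects push towards apparent protection. Backcrossing, blind scoring and agreement between the sexes do nothing to equalise copy number. Nor can I interpolate a one-copy lifespan between 25 and 60 days, since survival need not be linear in dose.

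The comparison I need is OK6-GAL4 with UAS-Htt103Q over a neutral transgene such as UAS-lacZ, ideally inserted at the same site as Ku70 and in the same background. That matches both huntingtin dose and UAS load. I'll run it alongside the test group and check that huntingtin transcript levels are comparable. If this control lives about 40 days, Ku70 adds nothing detectable, and if it lives about 30, Ku70 adds about 10.

From the three planned genotypes, I cannot credit Ku70 with any number of days. The whole 15-day gain could come from losing one copy of Htt103Q, so the one-copy control must be added before I start.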